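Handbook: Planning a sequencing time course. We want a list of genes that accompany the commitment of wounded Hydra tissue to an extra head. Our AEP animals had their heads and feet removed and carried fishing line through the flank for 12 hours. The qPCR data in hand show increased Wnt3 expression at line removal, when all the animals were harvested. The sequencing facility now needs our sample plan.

Most people would accept the Wnt3 increase as validation and collect later samples from the same stock. That would probably profile wounds that never become heads. AEP, Basel and 105 all induce Wnt genes, but only Basel and 105 go on to form ectopic oral structures.

1. Base the project on Basel, because its response is best characterized.
2. Pilot Basel beside AEP before ordering libraries, since evidence for the strain difference is limited. Remove head and foot, then immediately impale transversely for 12 hours.
3. Count ectopic tentacles per animal four days after injury. Set sample sizes from the frequency you observe, because nonresponders will dilute pooled samples.
4. Sequence impaled intact Basel for comparison. These animals mount the wound response without making extra heads.
5. Include times beyond 12 hours, because Wnt expression at that point does not distinguish the two outcomes.
6. For any aboral samples, thread lengthwise for 12 hours and then cut off the oral half. Otherwise, the regenerating oral end will suppress the event you are paying to sequence.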